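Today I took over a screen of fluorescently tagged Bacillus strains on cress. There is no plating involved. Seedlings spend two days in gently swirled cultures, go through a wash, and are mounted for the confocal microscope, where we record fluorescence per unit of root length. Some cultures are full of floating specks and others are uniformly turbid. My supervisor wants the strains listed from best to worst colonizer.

A washed root shows only the bacteria that stayed on through handling, whatever instrument reads it. Strains that aggregate can carry a deep, fragile biofilm and leave most of it in the wash. The confocal could therefore underrate them just as plating would, and rinsing away every speck for a tidier image would increase the error.

So I need pictures of undisturbed roots in their wells, followed by pictures after a fixed rinse of two gentle dips. I should look again after mounting, since that could dislodge material too.

Next I want a readout in which shed cells can count for something. For each strain, I'll pair at least six colonized, dipped seedlings with sterile ones in clean medium, without further inoculation. After 48 hours of slow shaking, I'll rinse the recipients identically and measure their fluorescence, allowing for differences in strain brightness.

Should the two lists disagree, with obvious stripping in the pictures, the recipients get more weight. I could also compete the finalists one-to-one against a common, differently labeled reference. The evidence behind this is narrow, so my own images must show whether these strains shed.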